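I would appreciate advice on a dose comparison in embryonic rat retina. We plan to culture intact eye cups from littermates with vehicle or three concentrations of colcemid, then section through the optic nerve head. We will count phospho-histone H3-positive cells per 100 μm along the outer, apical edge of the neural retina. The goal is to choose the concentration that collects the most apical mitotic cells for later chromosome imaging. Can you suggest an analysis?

Measure the length of the apical edge at every concentration before you rank them. In embryonic day 13 mouse cerebral wall slices, another microtubule drug, nocodazole at 10 μM, lengthens the apical surface around 1.2–1.3-fold. The same mitoses spread over that distance give a density about 20% lower. If something similar happens in your eye cups, a concentration that collects more cells could appear to collect fewer.

The amount of expansion isn't established for rat retina or colcemid, and results in mouse cortex are mixed between laboratories, so work from your own tissue as follows.

First, photograph the full retinal arc in the sections you will score. Fields of a set width cannot show whether the arc has grown. In matched sections, follow the apical edge from the optic nerve head to the peripheral margin, on the same side of each eye.

Second, divide the length at each concentration by the length in vehicle-treated littermates. Keep three separate factors, since unequal expansion is what could change your ranking.

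Third, where the edge is longer, multiply that group's density by its factor as a practical correction, leaving vehicle alone. Where the surface keeps its size, the raw figure will do. Suppose the middle concentration gives 10 cells per 100 μm with a factor of 1.0, and the highest gives 9 with a factor of 1.3. The highest then becomes 11.7, and their order reverses.

Fourth, treat these as estimates along a single axis. A cup may also spread perpendicular to the cut, leaving fewer cells per section in a way the arc does not record. A group that remains slightly low could have as many mitoses or more, so that alone is no reason to say the dose stops nuclei from reaching the surface.

Finally, plot arc length beside both versions of the density, and choose your working concentration from the length-adjusted values.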